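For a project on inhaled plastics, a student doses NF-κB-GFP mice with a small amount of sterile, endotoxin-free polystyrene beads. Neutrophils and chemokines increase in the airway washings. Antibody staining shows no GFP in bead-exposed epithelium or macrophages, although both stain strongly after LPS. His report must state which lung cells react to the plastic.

Question 1. Can he rule out either cell type?

No. Mild sterile stimuli can cause inflammation while reporter staining stays blank everywhere, probably because the signal is too weak.

Question 2. Doesn't the LPS control validate the negative result?

It confirms that powerful activation is visible, but leaves sensitivity to gentler activation untested.

Question 3. What should settle the matter?

He should isolate each population and compare bead and vehicle groups by qPCR for targets such as Cxcl1, Cxcl5, Tnf and Nfkbia. Several genes rising consistently across at least four independent preparations mark a responder, with or without GFP.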